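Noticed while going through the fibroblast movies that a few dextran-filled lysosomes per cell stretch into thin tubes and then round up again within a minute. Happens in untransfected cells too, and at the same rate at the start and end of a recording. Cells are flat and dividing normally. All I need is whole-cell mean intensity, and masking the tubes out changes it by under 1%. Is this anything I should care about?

No, this is normal lysosome behaviour. Lysosomes are routinely pulled into tubes along microtubules as they exchange contents and recycle membrane, and flat fibroblasts make it particularly easy to see.

Your own observations cover the things that would matter. It happens in untransfected cells, so the construct isn't responsible, and the rate holds steady through the recording, which argues against light damage. A change in shape also just redistributes dextran within the cell, so you would expect the whole-cell mean to stay put, as your masking shows.

Leave the tubes in, skip the masking and carry on with the analysis as planned. Keep a note of the under 1% difference in case anyone watching the movies asks.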